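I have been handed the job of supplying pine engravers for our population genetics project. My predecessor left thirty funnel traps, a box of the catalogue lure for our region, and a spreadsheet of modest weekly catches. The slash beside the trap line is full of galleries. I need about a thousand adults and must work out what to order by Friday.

My first impulse is to reorder and add traps. But plentiful galleries beside quiet traps make me wonder whether our beetles produce what the catalogue sells. Eastern spruce beetle is my warning: a locally matched mix of MCOL, seudenol and spruce terpenes can catch severalfold more than the regional product, despite lacking the famous frontalin. That recipe won't transfer to engravers, but the reasoning should.

So I need a local emission profile first, including enantiomer ratios. I'll order a matching blend and a version without ipsdienol, the classic ingredient. I have no evidence that dropping it will help here, which is why I'll test it.

Both go against the catalogue lure in ten randomized blocks, with traps at least 15 m apart and host odors held constant. A spilled cup removes that date for the entire block. I'll fit Poisson counts as count ~ lure + (1 | block), check dispersion, and follow a likelihood ratio test with Tukey contrasts.

After confirming species and tallying sexes and predators, I'll divide a thousand by the best catch per trap.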